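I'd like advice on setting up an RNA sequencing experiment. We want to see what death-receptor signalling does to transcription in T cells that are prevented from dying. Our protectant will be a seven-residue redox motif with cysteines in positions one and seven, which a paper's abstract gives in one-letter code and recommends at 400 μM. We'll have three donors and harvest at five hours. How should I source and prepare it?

An abstract's shorthand is an incomplete recipe. It tells you the order of the building blocks, but may leave out finishing steps on which the activity depends, and a vendor won't add what you haven't requested.

Paste those letters into an order form and you will get a free amine on one cysteine and a free carboxyl on the other. Peptides of this kind can be protective with capped ends and severely harmful with free ones. How harmful hasn't been properly measured, but assume toxicity at 400 μM until you see otherwise. Your libraries could record chemical injury, which you would attribute to the receptor.

Find the end groups in the methods section, then request N-acetylation and C-amidation explicitly and confirm them on the synthesis certificate. Reduce the peptide for 30 minutes at 37°C with at least one dithiothreitol per disulfide, and match the reductant in every sample. Pilot 10 to 600 μM alone for five hours, accepting doses with about 90% viability or more. Confirm rescue at one of those, adding peptide and stimulus together, before making libraries.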